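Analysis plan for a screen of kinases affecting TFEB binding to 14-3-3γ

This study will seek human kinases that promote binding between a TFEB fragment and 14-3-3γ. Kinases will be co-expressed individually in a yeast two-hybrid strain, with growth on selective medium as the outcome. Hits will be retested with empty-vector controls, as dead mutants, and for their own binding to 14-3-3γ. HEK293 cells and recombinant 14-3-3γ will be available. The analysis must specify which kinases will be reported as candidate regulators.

No reproducible hit will be excluded because its dead mutant supports growth. Such hits will be carried forward as undetermined until both forms of the kinase have been compared in mammalian cells.

The customary exclusion is unsuitable because activity can be unnecessary for the yeast reporter and still matter in human cells. For estrogen receptor α and 14-3-3β, PAK5 gives two-hybrid growth even when dead, whereas its ability to raise receptor phosphorylation and pull-down on overexpression in HEK293 cells requires activity. The reach of that pattern beyond this kinase and pair is not established, so it justifies retaining TFEB hits without predicting their outcome.

The following procedure is adopted as a practicable means of classification.

1. Hits that require activity in yeast and do not detectably bind 14-3-3γ will be examined first. All other retained hits will follow, and the same assays will apply throughout.
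2. TFEB will be expressed in HEK293 cells under three conditions: with wild-type kinase, with dead kinase and with no added kinase. Expression of the two kinase forms will be matched.
3. TFEB will be immunoprecipitated, and relative phosphorylation will be calculated as its phosphoprotein stain signal divided by its total protein stain signal.
4. Binding will be measured separately as the amount of TFEB recovered from each lysate on immobilized recombinant 14-3-3γ.
5. Both measures will be compared between wild-type and dead kinase, with the third condition supplying the baseline.

Where a hit grows in both forms but gives more binding as wild type, the report will state that the yeast control missed an activity-dependent effect. An unchanged staining ratio will be described as no detectable increase, because a total stain may not register a change confined to one site.

Kinases whose active forms increase phosphorylation and binding will be reported as candidate regulators, regardless of how their dead mutants behave in yeast.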